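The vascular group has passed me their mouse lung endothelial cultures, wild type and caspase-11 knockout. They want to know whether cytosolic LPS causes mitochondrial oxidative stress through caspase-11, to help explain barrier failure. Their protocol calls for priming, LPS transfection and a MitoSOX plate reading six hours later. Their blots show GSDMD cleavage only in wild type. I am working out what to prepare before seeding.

That cleavage means I should expect rupture mainly in wild type. Those wells would lose contributing cells, making a real ROS increase look small or absent. Restricting analysis to dye-excluding cells would just discard the ones with open pores.

Glycine fits because it preserves cells while their GSDMD pores keep operating. I'll split stimulated and unstimulated cultures of each genotype into no glycine and 5 mM glycine, present from an hour before transfection through staining, washes and measurement.

There is only slight evidence behind this, from macrophages, so endothelial protection needs demonstrating. I'll sample LDH before staining and compute 100 × (sample − unstimulated)/(fully lysed − unstimulated). I want the genotypes about level under glycine, and I'll ease the stimulus or shorten it until they are. I'll count cells too, as glycine won't fix detachment.

Each blank-corrected reading gets divided by its own unstimulated control. Across independent cultures, I'll test whether glycine widens the genotype difference. Extra wild-type signal under protection would suggest a caspase-11 contribution that the original protocol would miss.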